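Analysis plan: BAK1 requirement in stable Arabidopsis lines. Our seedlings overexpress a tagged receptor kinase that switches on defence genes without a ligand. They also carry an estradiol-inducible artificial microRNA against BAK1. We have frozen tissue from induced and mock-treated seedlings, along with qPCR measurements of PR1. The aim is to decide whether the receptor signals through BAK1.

We will first quantify receptor immunoprecipitated from equal total protein. Depleting a partner can lower an autoactive receptor's abundance, even when disabling its own kinase raises it. If abundance falls, reduced PR1 expression will be classed as confounded by receptor loss.

We will also express wild-type BAK1, dominant-negative BAK1 D416N or a neutral control without knockdown, choosing lines with matched receptor levels. Phosphorylation will be calculated as the receptor band's Pro-Q Diamond intensity divided by its Sypro Ruby intensity. A signalling role will be supported if D416N lowers both this ratio and PR1 expression relative to wild-type BAK1.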